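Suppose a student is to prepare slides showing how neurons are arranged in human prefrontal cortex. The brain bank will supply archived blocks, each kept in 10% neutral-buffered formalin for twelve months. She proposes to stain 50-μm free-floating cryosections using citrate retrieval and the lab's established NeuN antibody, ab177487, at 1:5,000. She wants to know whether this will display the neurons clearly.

Question 1. When does this antibody become a poor choice?

It shows almost no neurons in such sections after five or more years in formalin. For that material, start with ab104224 and check the oldest blocks against briefly fixed tissue, as laboratories' findings vary.

Question 2. Which detail decides her case?

Her blocks have had one year of fixation, when ab177487 still stains strongly after citrate retrieval.

Question 3. What should she do?

She should keep the established antibody and prepare the slides with her ordinary controls.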